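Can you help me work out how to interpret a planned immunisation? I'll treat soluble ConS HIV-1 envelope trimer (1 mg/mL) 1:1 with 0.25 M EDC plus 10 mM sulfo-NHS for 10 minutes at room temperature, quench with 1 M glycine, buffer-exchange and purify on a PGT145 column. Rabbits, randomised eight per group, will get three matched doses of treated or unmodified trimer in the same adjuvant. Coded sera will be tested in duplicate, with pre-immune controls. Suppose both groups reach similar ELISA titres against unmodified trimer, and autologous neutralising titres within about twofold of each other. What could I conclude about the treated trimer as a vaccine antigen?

The useful question is how matching titres could mislead even with sound randomisation and clean pre-immune sera.

Cross-links might distort the trimer. However, EDC joins carboxyl and amine groups that are already close together, so it tends to fix existing contacts, and PGT145 selects molecules with an intact quaternary apex. Local damage elsewhere could escape that selection. Yet distortion large enough to spoil the antigen should reduce neutralising titres, which depend on antibodies recognising functional envelope. The supposed result argues against substantial damage to the epitopes driving that response.

The groups might instead match because little cross-linking occurred, since PGT145 also captures unmodified trimer. With fresh reagent at a final 125 mM EDC and 5 mM sulfo-NHS, substantial reaction in ten minutes is likely, unless the buffer contains competing amines or carboxylates. A reducing gel showing covalently linked subunits would settle this before dosing.

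Finally, the chemistry can attach glycine to activated carboxyls and leave EDC-derived adducts. Antibodies specific to these would be invisible in an ELISA against unmodified trimer. Some are plausible, but diversion large enough to matter for potency should have lowered the responses actually measured, and it evidently did not do so by much. An ELISA against treated trimer, with unmodified trimer as competitor, would be needed only to characterise that extra response.

The reasonable conclusion is that the treated, PGT145-purified trimer retains its immunogenicity in rabbits, eliciting binding and autologous neutralising antibodies broadly comparable to those raised by unmodified trimer. It remains a viable vaccine antigen, with no sign of a large penalty or advantage from treatment. Eight animals per group cannot exclude a modest difference, and the result does not establish identical epitope targeting, greater breadth, protection or improved stability.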